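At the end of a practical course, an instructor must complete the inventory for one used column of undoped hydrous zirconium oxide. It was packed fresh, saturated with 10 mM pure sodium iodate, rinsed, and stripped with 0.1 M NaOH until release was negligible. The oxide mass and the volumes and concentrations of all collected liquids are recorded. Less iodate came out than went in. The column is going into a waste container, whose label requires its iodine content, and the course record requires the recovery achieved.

The calculation follows from conservation of iodine. Whatever entered the fresh column either left in a collected liquid or remains inside.

The amount remaining depends on loading history. This causes trouble when a residue formed from concentrated pure iodate is used to predict behavior in dilute, sulfate-bearing water, where the residue largely vanishes. Here the label describes the very column that was measured, and that column is being discarded. No result is being transferred to another feed, so the usual balance applies.

Begin with one loading fraction of volume ΔV. It brought in C₀ΔV of iodate and carried away CΔV, where C₀ is the feed concentration and C is the effluent concentration. The column therefore gained (C₀ − C)ΔV. Summing every fraction, with its sign, gives

A = Σ(C₀ − C)ΔV.

Concentrations in millimoles per liter and volumes in liters give A in millimoles.

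The brief rinse then removed an amount W, mainly iodate in the liquid between the grains. Obtain W by multiplying the rinse concentration by its volume. The amount held before stripping is

B = A − W.

Each alkaline fraction removed its concentration Cₑ times its volume ΔVₑ, so the total released is

E = ΣCₑΔVₑ.

Recovery is consequently E/B, and the amount remaining is S = B − E. For oxide mass m, the residue per gram is S/m. Each iodate ion contains one iodine atom, so multiplying S by 126.9 mg/mmol gives the iodine mass for the label.

After this kind of loading, a residue of roughly a tenth to a fifth of the bound amount is unsurprising. Since S is a difference between larger quantities, assay errors can affect it noticeably, and measuring iodine on a weighed portion of the solid provides the direct confirmation.

The nature of the resistant binding remains uncertain, but none of these equations depends on it. The instructor should enter E/B in the course record and put the remaining iodine mass on the label.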